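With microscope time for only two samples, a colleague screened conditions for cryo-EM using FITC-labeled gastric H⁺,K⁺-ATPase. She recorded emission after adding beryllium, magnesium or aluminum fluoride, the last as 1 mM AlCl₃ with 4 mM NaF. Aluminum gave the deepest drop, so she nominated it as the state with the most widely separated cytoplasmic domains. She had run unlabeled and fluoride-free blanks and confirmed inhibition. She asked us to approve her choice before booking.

The booking should not rest on that drop. This aluminum fluoride mixture can quench FITC nonspecifically, burying conformational signals of only about 8%. Her blanks could not expose this, because dye and complex never met in either. Inhibition shows that the complex binds, but it does not explain the lost light.

She should remove the aluminum trace from the ranking and rebuild the screen around true E2P, formed in potassium-free buffer with 5 mM MgCl₂ and 5 mM phosphate. Separate samples should receive 1 mM BeSO₄ with 4 mM NaF, or 5 mM MgCl₂ with 10 mM NaF. After correcting for dilution and drift, she should compare 100 × (plateau − baseline)/baseline. Beryllium fluoride should rise like the reference, while magnesium fluoride should fall slowly, needing about ten minutes of recording. If so, those two make a defensible contrasting pair.

The aluminum state may still deserve imaging, since structural work is a sound way to study it. However, her screen gives no reason to expect that it differs from the magnesium state.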